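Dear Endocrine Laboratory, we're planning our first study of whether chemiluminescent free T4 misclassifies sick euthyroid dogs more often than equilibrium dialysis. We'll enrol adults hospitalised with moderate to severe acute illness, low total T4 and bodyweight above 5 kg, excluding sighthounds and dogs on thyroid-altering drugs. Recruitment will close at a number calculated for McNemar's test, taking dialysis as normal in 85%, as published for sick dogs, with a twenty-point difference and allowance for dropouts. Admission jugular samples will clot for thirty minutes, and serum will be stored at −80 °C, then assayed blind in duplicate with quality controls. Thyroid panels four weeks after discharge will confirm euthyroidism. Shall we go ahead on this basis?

Free T4 immunoassays were largely developed around human serum, and dogs bind thyroxine more weakly, with illness disturbing binding further. That could bias the chemiluminescent result, but it is the effect you want to measure. Handling does not trouble me either, since brief clotting and storage at −80 °C suit both methods. Your exclusions remove the main breed and drug effects, and follow-up should identify true hypothyroidism, although some dogs will die or recover too slowly to be confirmed.

I am less comfortable about which dogs the 85% describes. A figure for sick dogs generally includes many with normal total T4, whose free T4 is usually normal too. You will enrol only dogs with low total T4 and substantial illness, the group in which low dialysis results are concentrated, though laboratories disagree on how often these occur, and some find very few. As a rough illustration, if a third of sick dogs have low total T4 and nearly all the abnormal dialysis results fall among them, dialysis would be normal in only about 55% of your dogs.

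Does that matter if the difference is still twenty points? McNemar's test depends on the pairs that disagree, and rates nearer one half leave more room for disagreement in both directions. At 80% power and two-sided 5% significance, I estimate roughly 45 to 50 evaluable dogs if a quarter of pairs disagree, but roughly 95 if half do. The difference could also shrink if both methods read low in the sickest animals. A dropout allowance covers neither possibility, and as this is your first study, you have no local figures to check against.

I would go ahead with one change: replace the fixed recruitment target with a prespecified internal pilot, recalculating the number from the overall discordance in roughly the first thirty evaluable dogs. I am fairly confident that 85% is optimistic for this group, though less sure by how much, and relying on it risks an inconclusive study.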